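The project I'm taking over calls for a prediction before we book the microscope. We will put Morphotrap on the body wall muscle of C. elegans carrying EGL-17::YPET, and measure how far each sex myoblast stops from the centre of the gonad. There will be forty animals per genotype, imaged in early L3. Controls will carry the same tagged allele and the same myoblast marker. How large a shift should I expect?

The fluorescent tag might itself weaken the ligand, but both groups carry it, so it can't by itself create a difference between them.

Before estimating a size, I have to question the step I was about to skip, from "this binder fits the label" to "this binder removes the protein". Reagents aimed at a common label don't perform equally on everything that bears it. Where one misses, the measured effect is zero however important the protein is. My distances would then overlap with the controls, and I'd underrate how much these cells depend on ligand reaching them.

Reasoning alone couldn't tell me which ligands escape, but for this one the answer is known. The muscle trap that holds Wnt holds no visible EGL-17::YPET, and the myoblasts finish in the right place. Why is an open question. My prediction for the plan as written is no shift.

To get an informative experiment, I'll cross in single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which uses the ligand's own receptor isoform as the sink. Then I expect a mixed population, with roughly half the cells normal and most of the rest too far posterior. The first microscope session goes to confirming sink-dependent ligand on muscle near the source, since that is established with mNeonGreen and ours is YPET. The second goes to measuring depletion in z-projections, using only correctly positioned cells at matched stages so that distance from the source doesn't confound it.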